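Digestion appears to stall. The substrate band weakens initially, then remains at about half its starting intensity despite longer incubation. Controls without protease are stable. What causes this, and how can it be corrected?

My best bet is that the protease is losing activity during the incubation, through self-digestion or instability. The other main possibility is that half the substrate is resistant because it is aggregated, differently folded, modified or bound to a partner. Less often, products inhibit the enzyme or a cofactor such as ATP runs out.

To tell these apart, split a stalled reaction three ways. Add fresh protease to one portion, fresh substrate to another and buffer to the third, then incubate for as long as the initial drop took. If only fresh protease restarts digestion, the enzyme was dead or inhibited. If fresh substrate is cut but extra protease does little, the leftover substrate is resistant. If neither works, suspect the reaction mixture. Alongside, preincubate protease alone for the same time as the stalled reaction before adding substrate, since lost activity there confirms instability.

For an unstable enzyme, add it in two or three doses, use a fresh aliquot and try 25 °C if you are at 37 °C. Low-binding tubes and 0.01% Tween 20 reduce surface losses, and 1 to 5 mM calcium helps stabilise trypsin and subtilisin, provided the buffer is phosphate-free. Cysteine proteases need fresh reducing agent.

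For resistant substrate, spin at about 20,000 g for ten minutes before digestion, or isolate the monomer by gel filtration. If native structure doesn't matter, reduce and denature it, then dilute to conditions the enzyme tolerates, such as below 1 M urea for trypsin. If the mixture is at fault, replenish cofactors, check the final pH, and lower the substrate concentration or remove the products.

Should the plateau survive all this, check the band by western blot or mass spectrometry, because it could be a comigrating contaminant, a barely shortened product or the protease itself. Include a protease-only lane and a substrate dilution series in your next gel, as a saturated signal can make substantial digestion look like half.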